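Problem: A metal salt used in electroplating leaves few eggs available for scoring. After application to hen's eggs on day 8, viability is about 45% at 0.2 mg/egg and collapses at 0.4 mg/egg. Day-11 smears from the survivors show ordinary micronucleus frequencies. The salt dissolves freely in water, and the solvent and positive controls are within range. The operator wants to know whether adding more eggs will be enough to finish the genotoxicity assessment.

Likely cause: The embryos may be dying before the dose is high enough to produce micronuclei. Suspect this whenever a negative comes with strong toxicity under 1 mg/egg. Extra eggs would only supply more survivors at the same low exposure.

Remedy: Move the single application to day 9 and establish a new maximum dose. Extend range-finding above 2 mg/egg, ten times the present limit, and take the highest dose that leaves at least 40% alive. Do not simply carry over the old series. Even a doubling can matter, as it does for potassium dichromate.

Run at least three doses up to that maximum alongside both controls, allowing up to 18 eggs where deaths are expected. Keep the harvest on day 11, read 1,000 erythrocytes from each of six living eggs per group, and apply your usual acceptance and statistical criteria.

Cautions: Spreading treatment across days 8 to 10 offers no established gain in detection. Experience with day 9 is also sparse, so compare your two survival curves to see what you gained, and verify any increase by dose dependence or repetition.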